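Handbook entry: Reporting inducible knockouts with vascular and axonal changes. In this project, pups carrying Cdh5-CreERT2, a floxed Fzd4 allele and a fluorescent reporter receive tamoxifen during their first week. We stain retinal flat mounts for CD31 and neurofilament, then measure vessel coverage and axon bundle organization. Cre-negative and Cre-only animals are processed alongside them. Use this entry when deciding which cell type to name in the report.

1. Note the tissue. In skin, this driver also recombines the VE-cadherin-expressing perineurium around peripheral nerves, so assigning a nerve defect there takes a driver that separates sheath from vessel. The retina belongs to the central nervous system, and its axon bundles have no perineurium. Proceed with the usual endothelial interpretation, without a perineurial cross.

2. Confirm that the reporter follows CD31-positive vessels. This routine check shows whether induction worked and where recombination occurred.

3. Verify loss of the floxed sequence in isolated retinal endothelium, because reporter activation does not guarantee deletion at another locus.

4. Compare mutants with both control groups at the same age and tamoxifen dose. The retina develops rapidly, and activated CreER can itself affect vessel growth.

5. Score matching regions blind to genotype and treat each mouse as one replicate, since fields from one animal are not independent.

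6. Report reproducible differences as consequences of endothelial Fzd4 deletion. Leave the mechanism of any axonal change open, because poor perfusion or leakage can affect neurons secondarily.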